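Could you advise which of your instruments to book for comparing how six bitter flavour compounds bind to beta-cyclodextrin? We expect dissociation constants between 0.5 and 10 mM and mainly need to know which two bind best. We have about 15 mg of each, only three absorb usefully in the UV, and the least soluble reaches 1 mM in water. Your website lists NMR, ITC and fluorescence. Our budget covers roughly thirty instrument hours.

Book the NMR. It suits your affinity range, needs no chromophore and uses only a few milligrams of each compound. ITC would struggle with the weaker, less soluble ones, although it is useful afterwards for the thermodynamics of your best binders. Fluorescence would probably need a dye displacement assay, which pays off with larger sets.

Hold each compound at 0.3 to 0.5 mM in buffered D2O at 25 °C and prepare ten tubes spanning 0 to 12 mM beta-cyclodextrin, near its practical solubility limit. Put the same compound concentration in the cyclodextrin stock so that it stays constant on mixing. Allow for the powder's water content, often 10 to 14%, and watch for cloudiness. Reference to a trace of methanol, because DSS and TSP bind cyclodextrin.

At about 15 minutes per tube, budget two hours to pilot the least soluble compound, fifteen for all six, and eight to repeat the best three from fresh stocks. That leaves five spare.

Fit each compound's signals together to a 1:1 model that accounts for depletion, and rank by that shared Kd, since shift size doesn't measure affinity. Fit them separately too as a check, expecting stray values from signals that barely move, and confirm that your top two survive dropping each signal in turn. Values near 10 mM will be rough, but the tighter ones will be better defined. If second and third place overlap, use the spare hours to titrate them together in one tube for a direct comparison.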